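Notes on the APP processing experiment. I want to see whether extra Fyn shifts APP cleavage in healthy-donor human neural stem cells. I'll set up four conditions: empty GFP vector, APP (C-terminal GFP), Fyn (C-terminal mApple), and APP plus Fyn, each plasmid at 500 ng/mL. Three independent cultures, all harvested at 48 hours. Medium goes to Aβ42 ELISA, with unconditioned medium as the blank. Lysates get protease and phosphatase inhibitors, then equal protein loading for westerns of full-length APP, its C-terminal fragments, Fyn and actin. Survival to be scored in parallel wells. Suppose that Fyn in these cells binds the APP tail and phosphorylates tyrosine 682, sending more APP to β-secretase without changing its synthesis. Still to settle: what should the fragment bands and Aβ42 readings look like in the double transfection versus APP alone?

If more APP goes to β-secretase, you make more C99, which γ-secretase then cuts to release Aβ. Less APP should be left for the α route that produces C83, although that fall may be small because α cleavage usually dominates.

I did wonder whether the bulky tags could create an interaction or toxicity of their own, since GFP sits close to tyrosine 682. But APP carries the same tag on both sides of your comparison, and Fyn's membrane anchor is at its untagged N-terminus. To reverse the prediction, the tags would have to block the binding and phosphorylation that you are supposing occur. They could change the size of the effect, but are unlikely to change its direction, and your Fyn-only and survival wells would reveal substantial toxicity. GFP does stay on the C-terminal fragments, however, adding about 27 kDa to each.

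The double transfection also receives 1,000 ng/mL of DNA against 500 for APP alone, which could shift APP expression enough to blur a modest effect. Topping up the single transfections with empty vector is easy, and expressing the fragments relative to full-length APP will account for much of any remaining difference.

Compared with APP alone, expect a stronger C99-GFP band, a higher C99-to-C83 ratio and more Aβ42 in the medium. C83-GFP should be unchanged or somewhat weaker, and full-length APP-GFP similar or slightly lower. Look for C99-GFP at roughly 38–40 kDa and C83-GFP about 2 kDa below it, with only the endogenous fragments near 10–12 kDa. Run the gel far enough to resolve the pair, and detect actin in a separate channel or on a separate blot because it runs nearby at 42 kDa. The mechanism predicts these directions but does not fix a fold change.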